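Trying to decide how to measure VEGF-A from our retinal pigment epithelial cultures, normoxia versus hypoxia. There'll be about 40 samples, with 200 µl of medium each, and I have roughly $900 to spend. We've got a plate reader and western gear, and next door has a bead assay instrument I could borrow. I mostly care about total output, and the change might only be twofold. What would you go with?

I'd use a sandwich ELISA for VEGF-A on your plate reader. It resolves a twofold change comfortably, and one precoated plate typically costs $500 to $800. Choose one that matches your species, is validated for culture medium, and detects the main soluble isoforms (121 and 165 in humans).

1. Plan the wells first. Forty samples in duplicate plus standards fill a plate, leaving nothing for a pilot. If you can coat your own plates, a matched antibody pair such as a DuoSet gives you several, usually within budget, but price in the ancillary reagents. Otherwise, run single wells and preserve your biological replicates.
2. Test one normoxic and one hypoxic sample at 1:2, 1:10 and 1:50. RPE cells secrete plenty of VEGF, so dilution should stretch your 200 µl.
3. Collect over a fixed interval, such as 24 hours, spin out debris, and freeze aliquots at −80°C. Include unconditioned medium as a blank.
4. Multiply concentration by culture volume and normalize to cell number, since hypoxia can alter growth. If you use inserts, measure both compartments, because secretion is mostly basolateral.

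The bead assay is better if you want several other factors from the same small volume, though it may exceed your budget. A western is only worthwhile if you need to distinguish isoforms.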